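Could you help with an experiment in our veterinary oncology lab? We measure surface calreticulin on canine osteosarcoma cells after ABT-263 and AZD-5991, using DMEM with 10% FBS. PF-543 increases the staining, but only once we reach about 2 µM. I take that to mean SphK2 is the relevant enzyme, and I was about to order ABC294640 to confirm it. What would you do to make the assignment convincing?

Change the serum before ordering anything. FBS contains sphingosine-1-phosphate (S1P), which both kinases make, and it can act on surface receptors or enter cells. Low doses of PF-543 may already block SphK1 while your medium replaces the lost product. Your result therefore leaves the isoform open. Micromolar ABC294640 would not resolve it, as it also engages SphK1.

Seed the cells in complete medium and wait 24 hours. Rinse them, then make up all treatments in DMEM with 5% delipidated FBS. Run a second set in 5% ordinary FBS, preferably from the same lot.

Next, find a mimetic dose in each medium that leaves room for the signal to rise. Removing lipids can make cells more sensitive, so try about 0.25 µM ABT-263 with 0.125 µM AZD-5991 in the delipidated set and adjust for your line.

Apply a PF-543 dilution series, with and without mimetics, for 20–24 hours. Build the comparison around 100 nM, and consider 5 µM nonselective. Those benchmarks come from human cells, so verify SphK1 inhibition in yours. After staining, divide each combination value by the mimetics-only value from the same medium.

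An increase at 100 nM in delipidated serum argues that blocking SphK1 is enough under those conditions. If you still need micromolar drug there, with SphK1 demonstrably inhibited, pursue SphK2 or an off-target effect.

Finish with two checks, because the masking idea rests on limited work in one human line, and delipidation can alter other lipids and free drug levels. Measure S1P in your ordinary medium and add that much back on albumin, which should blunt the nanomolar effect if S1P is the cause. Then knock down or overexpress SphK1, again in delipidated serum, since ordinary serum could hide a knockdown too. Even a clear result will not guarantee nanomolar efficacy in a dog, whose blood is rich in S1P.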